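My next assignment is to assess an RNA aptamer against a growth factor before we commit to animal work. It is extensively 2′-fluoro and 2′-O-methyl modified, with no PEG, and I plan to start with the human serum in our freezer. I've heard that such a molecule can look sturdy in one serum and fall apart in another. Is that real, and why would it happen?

Yes, it's real. Mild and reactive human sera give half-lives more than tenfold apart for this chemistry. Even an approved drug's oligonucleotide can last a day in the former and be half gone within minutes to a couple of hours in the latter.

Nucleases do the cutting despite the modifications, and more activity means a shorter half-life. I'm less sure what makes a particular serum reactive: it might be the donor, or it might be processing, storage or contamination. Our freezer serum alone can't tell me where in that range I'm testing.

I'll therefore get at least three more human sera, make sure none is heat-inactivated, and treat them all the same way. Each serum, ours included, gets duplicate tubes of candidate at 37 °C. I'll pull samples at zero, a quarter of an hour, and 1, 4 and 24 hours, then estimate half-lives from the full-length fraction on denaturing gels. Anything more than half intact at the end gets a lower bound.

I also need to know whether fast decay is my molecule's own weakness. Pegaptanib's oligonucleotide without its PEG is a suitable match, so it goes through everything in parallel. Outliving it won't prove fitness for systemic use, since that drug is given into the eye. And if both molecules last the day, I can't say which is better.

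If the sera agree, ours is reasonable for everyday testing, even though a handful could overlook an unusually harsh one. If they differ severalfold, my first move will be to keep the set, write up each serum on its own and see whether the ranking against the reference stays put.

One bad serum won't justify paying for a redesign until I see the decay again in fresh collections, ideally including the same donor. Adding PEG wouldn't guarantee protection, and circulation time will need its own animal measurement because clearance matters too.

I'll order the sera and reference now, and withhold my verdict until I've compared them.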